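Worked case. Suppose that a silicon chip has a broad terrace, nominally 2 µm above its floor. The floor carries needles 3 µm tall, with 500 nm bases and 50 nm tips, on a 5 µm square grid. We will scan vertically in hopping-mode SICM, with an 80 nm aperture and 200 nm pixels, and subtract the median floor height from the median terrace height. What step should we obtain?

Solution. The field contains slender objects aligned with the probe, and these may fail to trigger a threshold-based measurement. Such needles can be missing from vertical scans, probably because their walls restrict the current too little to stop the pipette.

That may well happen here, but it matters only if the answer depends on the needle pixels. The bases cover less than 1% of the floor. Whether those pixels read high or at floor level, the median is essentially unchanged.

Both surfaces being compared are broad and horizontal, so they register normally. Scan vertically, level the image and subtract the medians, expecting about 2 µm.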